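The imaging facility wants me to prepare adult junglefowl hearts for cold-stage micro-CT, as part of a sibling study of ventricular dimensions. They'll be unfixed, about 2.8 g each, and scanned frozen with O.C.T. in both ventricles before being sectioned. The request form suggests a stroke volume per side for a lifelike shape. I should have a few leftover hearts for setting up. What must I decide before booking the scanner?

I need to change that volume. These hearts are still being filled and frozen, so with a whole stroke volume I should expect ruptured right walls before scanning even starts. Half is a workable fill for junglefowl of this size. I'll weigh each trimmed heart and inject (0.175 × M^1.05)/2 mL per ventricle, M being grams, which makes about 0.26 mL at 2.8 g. On the leftovers, I'll examine the right wall before freezing and again once sectioned. If it holds and the chambers are distinct, I'll use the half fill for every family.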